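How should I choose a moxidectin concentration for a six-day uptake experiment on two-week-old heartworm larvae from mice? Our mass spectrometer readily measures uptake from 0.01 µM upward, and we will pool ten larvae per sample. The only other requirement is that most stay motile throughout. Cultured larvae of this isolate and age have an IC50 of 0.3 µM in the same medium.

You would be setting a dose for naturally grown organisms from artificially grown ones, which tend to succumb more easily. That gap is real here. Cultured larvae are stunted and probably frail, and the mouse-reared IC50 is roughly 50–65 µM. Someone seeking paralysis would have to go two to three logs above the cultured value, as solubility allows.

But the gap spoils an experiment only if the drug has to impair the larvae. You need yours to keep moving, and their lower sensitivity just widens your margin.

Choose the dose in the ordinary way, at about a tenth of the cultured IC50. That gives 0.03 µM, which is within your instrument's range and will leave most larvae motile. Go ahead at that concentration with your usual vehicle control.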